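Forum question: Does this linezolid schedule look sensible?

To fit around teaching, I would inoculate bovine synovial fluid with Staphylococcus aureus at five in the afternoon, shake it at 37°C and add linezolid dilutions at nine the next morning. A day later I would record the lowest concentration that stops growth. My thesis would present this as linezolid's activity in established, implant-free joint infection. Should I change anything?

Best answer: Let the cultures set your schedule. Shaken in bovine synovial fluid, S. aureus builds microscopic aggregates that become visible clumps within hours. Patients' joints can contain both, and an overnight wait risks skipping the smaller form. Inhibitory concentrations in this fluid can far exceed broth values, and typically climb severalfold further after a six-hour delay.

Findings vary among laboratories, so run a pilot with your isolate and fluid. Look hourly, and measure aggregates by microscopy at 2, 6 and 9 hours and overnight. Then dose one plate when they measure 5–30 µm and another when you can see clumps. Match the bacterial loads by counting dispersed spare wells, and include broth and fluid controls dosed at inoculation.

Comment: If I rearrange my week, am I guaranteed to catch both sizes?

Reply: No. Clumps can show up within an hour or two, and your isolate might form none. If they come early, dose a fresh plate sooner. If nothing aggregates, simply compare fluid with broth. Book a day for the pilot first.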